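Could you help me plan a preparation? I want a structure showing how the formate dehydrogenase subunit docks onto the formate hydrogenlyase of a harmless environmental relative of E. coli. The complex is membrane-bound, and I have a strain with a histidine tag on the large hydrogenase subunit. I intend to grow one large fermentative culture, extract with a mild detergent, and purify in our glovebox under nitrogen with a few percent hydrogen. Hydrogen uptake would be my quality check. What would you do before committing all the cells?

Compare air with the glovebox on a small scale first. The E. coli complex, purified anaerobically under 3–4% hydrogen, keeps high hydrogen uptake but sheds essentially all of its formate dehydrogenase, FdhF, probably because reduction weakens the attachment. In air it retains some. Expect a similar trade-off in your organism, and check it as follows.

1. Divide one cell batch in two. Process half in air and half in the box, matching lysis, time and temperature. Degas the box buffers and equilibrate them inside for over 24 hours.
2. Start from the E. coli conditions: 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, with 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors. Lyse by two passes at 1.8 kbar.
3. Clear at 4,000g for 15 minutes, then pellet membranes at 100,000g for one hour.
4. Extract for one hour with 0.5% lauryl maltose neopentyl glycol, and use 0.005% afterwards.
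5. Load a nickel column at 50 mM imidazole, wash with six column volumes, and run a gradient to 1 M. The E. coli complex is collected at 70–300 mM, but locate yours on a gel.
6. Concentrate to 2–4 mg/mL and gel-filter. Choose the peak containing the membrane subunits, which for E. coli is the earlier of two.
7. Check that the dehydrogenase band co-elutes, and confirm it by mass spectrometry. Compare its ratio to the tagged subunit in each half, along with activity. Uptake alone cannot tell you that the dehydrogenase is there.

Air costs the E. coli enzyme about 95% of its uptake activity, leaves its [NiFe] site impaired and increases loss of the membrane arm, so be ready for a sample that looks worse by your usual standard. Scale up the half that retains more dehydrogenase. If that is the air half, use it despite the lower activity and describe the interface as air-exposed.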